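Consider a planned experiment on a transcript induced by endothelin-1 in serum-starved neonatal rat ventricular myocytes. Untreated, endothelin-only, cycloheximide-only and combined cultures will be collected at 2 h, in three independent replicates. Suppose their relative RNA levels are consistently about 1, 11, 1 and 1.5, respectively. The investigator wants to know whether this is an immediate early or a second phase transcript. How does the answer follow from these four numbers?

Start from what produces each reading. The untreated level, U, is the baseline. The endothelin-only level, S, contains that baseline plus all the RNA gained through stimulation, whether by pre-existing factors or by newly made proteins. The drug-only level, D, shows what cycloheximide does by itself. The combined level, C, shows what accumulates when the stimulus acts while translation is blocked.

The first step is to ask whether the drug alone induces the transcript more than twice as strongly as the stimulus, which would place it among the immediate early genes. Here D and U are both 1, so there is no drug-only effect.

The second step is to find the normal induction. This is S − U, or 10 units.

The third step is to find the induction that survives the block. This is C − U, or 0.5 units.

The fourth step is to express the loss as a percentage:

Inhibition = 100 × [1 − (C − U)/(S − U)] = 100 × (1 − 0.5/10) = 95%.

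The last step is to compare that value with the working cutoffs. Below 20% throughout induction indicates immediate early, 20–80% indicates probable second phase, and above 80% with no drug-only effect indicates second phase.

A lone 2 h reading causes trouble when it shows no inhibition. Some transcripts in these cells are partly inhibited at 1 h and have caught up by 2 h, so their late values give a misleading appearance of resistance. That error requires C to have approached S. Here C remains close to baseline, so no catching up has concealed the inhibition, whatever causes it in other transcripts. The conclusion rests on a loss that is plainly visible in the sample.

The 2 h design is sufficient. With 95% inhibition and no response to the drug alone, classify the transcript as second phase.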